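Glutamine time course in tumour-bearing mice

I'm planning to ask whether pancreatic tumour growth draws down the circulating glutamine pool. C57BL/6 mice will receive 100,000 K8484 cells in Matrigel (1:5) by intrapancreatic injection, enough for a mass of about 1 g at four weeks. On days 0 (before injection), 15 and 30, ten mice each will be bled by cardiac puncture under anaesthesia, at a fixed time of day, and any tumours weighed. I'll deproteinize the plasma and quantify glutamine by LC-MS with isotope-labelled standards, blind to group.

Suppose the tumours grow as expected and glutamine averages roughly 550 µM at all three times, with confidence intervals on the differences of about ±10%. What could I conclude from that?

The obvious reading is that these tumours do not appreciably draw down circulating glutamine. Your intervals make this an informative negative result, since they argue against a fall of more than about 10%, or roughly 55 µM, even with a tumour of about 1 g. Labelled standards, blinding and a fixed sampling time leave little room for a substantial drop to be missed.

What could undo that reading is a rise from some other cause that hides a fall due to the tumour. The day 0 mice are younger and have had no surgery, so they differ from the later groups in more than tumour burden. However, the acute effects of surgery should have largely passed by day 15, and a month of ageing should do little to plasma glutamine in adult mice. Any such rise would also have to cancel the tumour's effect at both later times, despite very different tumour sizes. That is an unlikely coincidence.

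A steady concentration is also physiologically reasonable. A mouse has roughly 1 mL of plasma, containing only about half a micromole of glutamine, and this turns over within minutes. Muscle and other tissues continually replenish it, while the liver, gut and kidneys adjust their use. A tumour could therefore consume glutamine, or run short of it locally, without lowering the plasma level. Those are questions about flux and the tumour's interior, whereas you asked about the circulating pool and measured its concentration directly.

The straightforward conclusion holds. In this orthotopic K8484 model, plasma glutamine is maintained at about 550 µM on days 15 and 30, with no depletion beyond roughly 10% as the tumours grow to about 1 g.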